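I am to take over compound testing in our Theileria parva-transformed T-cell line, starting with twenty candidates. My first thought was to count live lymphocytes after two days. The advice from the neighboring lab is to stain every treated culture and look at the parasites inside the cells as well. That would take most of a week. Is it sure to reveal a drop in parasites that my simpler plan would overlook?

With lymphocyte counts alone, I would label any compound that spares the host as inactive. That mistake is real in T. annulata, where MC2646 at 1 µM lowers the load about as much as buparvaquone while infected macrophages and B cells go on growing normally for days. MC2646 reduces T. parva too, but normal host growth alongside that reduction hasn't been established for my species. I have no grounds for treating healthy T cells as evidence of an untouched parasite.

So yes, provided the controls work, counting will show a clear drop in parasite load whether or not the lymphocytes respond. It measures the thing I am asking about. It can't promise that any of my twenty is active, or tell me whether the parasites left behind are alive.

The essential thing is that every candidate reaches the microscope, with no preliminary cut on cell survival. I'll expose cultures to 10 µM for 48 hours, with a vehicle culture and one given 50 ng/mL buparvaquone. I'll stain with DAPI and anti-H3K18me1, checking in the vehicle sample that both show the parasite nuclei clearly in our line. Then I'll photograph 30 fields per condition, count the lymphocytes, and score parasite nuclei per cell in at least 50 cells. I'll do the experiment three times.

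I should settle the interpretation now. Fewer nuclei by both stains, with as many lymphocytes as in vehicle, means I keep the candidate. Fewer nuclei and fewer lymphocytes means I test it for toxicity on uninfected cells. Unchanged nuclei beside a working buparvaquone control means I write down no reduction at this dose and time. If buparvaquone leaves the count unchanged as well, I can conclude nothing and will rerun it.

The week is worth spending. I'll reserve the microscope and prepare slides for all twenty.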